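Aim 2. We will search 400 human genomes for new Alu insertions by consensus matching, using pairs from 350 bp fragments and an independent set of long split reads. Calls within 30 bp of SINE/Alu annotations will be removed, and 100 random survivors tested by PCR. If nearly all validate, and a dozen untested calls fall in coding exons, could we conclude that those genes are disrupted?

Reviewer's comment: The applicants would validate the whole collection and then draw conclusions about a tiny, unusual corner of it. Where true events are scarce, an error too rare to appear in a random sample can supply much of what is found.

Real coding insertions are very scarce, and this filter leaves two sources of error. Genes and pseudogenes of 7SL RNA, from which Alu arose, yield matching reads but are annotated as srpRNA. Also, normal pairs reaching into a reference Alu can place a false call hundreds of bases off, possibly in an exon. Intact genes could thus be reported as broken despite excellent overall validation.

I ask that all calls within 200 bp of 7SLRNA annotations be excluded, whatever their support. This should remove under one percent of the total. Pair-only calls also need a margin of one fragment length around reference Alus, which long, uniquely anchored split reads do not. Each surviving coding candidate should then have its own PCR before any gene is called disrupted.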